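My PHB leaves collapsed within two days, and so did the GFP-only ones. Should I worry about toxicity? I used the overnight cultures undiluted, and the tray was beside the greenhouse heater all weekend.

PHB toxicity is unlikely to explain this, because the GFP-only leaves collapsed too. The likeliest cause is too much Agrobacterium, made worse by heat.

1. Overnight cultures are often at an OD600 of 2 or more, enough to damage leaves, and spent medium adds stress. Pellet the cells and resuspend in 10 mM MES at pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Use an OD600 of about 0.2 per strain, keeping the total below 1, and rest them for two hours at room temperature.
2. The heater probably dried and overheated the leaves. Keep plants watered at 22 to 25 °C, away from hot air. Temperatures above about 28 °C also reduce DNA transfer.

Look at the uninfiltrated leaves on that tray. If they are wilted or scorched, heat contributed, whereas damage confined to infiltrated patches points to the inoculum.

Repeat on fresh plants four to five weeks old, with buffer, GFP and PHB patches on the same leaves and the bacteria at matched total density. Add GFP patches at 0.1, 0.3 and 0.6 to find what your plants tolerate.

Only suspect toxicity if the PHB patches alone then decline. In that case, lower their density, or consider plastid targeting if your enzymes are cytosolic. Avoid harvesting early as a precaution: cytosolic PHB builds up slowly and can be undetectable at days 3 to 5, so for that pathway, re-infiltrate healthy patches on day 5 and harvest on day 13.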